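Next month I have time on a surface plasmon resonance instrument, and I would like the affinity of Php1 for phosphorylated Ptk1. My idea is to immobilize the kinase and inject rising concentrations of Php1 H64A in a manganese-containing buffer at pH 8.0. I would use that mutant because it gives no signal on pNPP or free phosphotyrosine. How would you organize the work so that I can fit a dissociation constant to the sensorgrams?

Replace H64A with a mutant that leaves Ptk1 phosphorylated, and verify that in solution before preparing a chip. Despite its silence on small substrates, H64A removes phosphate from Ptk1 in vitro. Successive injections could therefore change the surface, and your fitted constant would describe a shifting mixture of phosphorylation states.

H27A, H155A and R158A are all inactive on Ptk1, so purify those as candidates. Incubate each with phosphorylated kinase in your running buffer, at the highest concentration you will inject and for the length of a full run. Set up one matching tube with wild type and another with buffer alone. Wild type has to remove the phosphate for this comparison to show that a mutant is dead, so settle those conditions first.

Blot the samples with antibodies against phosphotyrosine and Ptk1. Calculate phosphate retention as the sample's phosphotyrosine-to-Ptk1 ratio over the buffer tube's ratio. Set aside any preparation that brings retention clearly below one, and run your concentration series with a mutant that holds it near one.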